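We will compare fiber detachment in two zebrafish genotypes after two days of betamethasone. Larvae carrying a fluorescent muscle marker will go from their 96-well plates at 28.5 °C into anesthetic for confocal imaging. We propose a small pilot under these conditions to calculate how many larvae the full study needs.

Your calculation would rest on tissue that is hardly being worked, and easy conditions can shrink a real difference to nothing. An antifungal can similarly look inactive in air yet work at tissue carbon dioxide levels, possibly through membrane changes. Quiet wells may be your equivalent of air, yielding so many zeros that the study appears to need impossible numbers.

Dexamethasone-treated larvae can look intact by phalloidin, probably because they swim too little to tear anything. Suspect this with betamethasone too. Give half the pilot larvae room to swim, awake, at 39 °C for an hour just before anesthesia. Include vehicle controls, and start with 20 per group across three experiments. If heat reveals drug-dependent detachment, size the study from those counts and retain the challenge.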